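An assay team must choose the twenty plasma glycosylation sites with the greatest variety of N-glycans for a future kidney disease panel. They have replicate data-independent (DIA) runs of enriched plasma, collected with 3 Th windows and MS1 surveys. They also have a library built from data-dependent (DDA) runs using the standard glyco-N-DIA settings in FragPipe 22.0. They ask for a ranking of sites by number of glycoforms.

A library count includes only glycoforms that were both identified and exported. Here, export requires a UniMod identifier, removing perhaps half, potentially unevenly across sites. Additional runs or candidate glycans affect identification alone, so the ranking stays vulnerable.

Narrow windows, however, mostly isolate single glycopeptides, and MS1 supplies their masses and charges. Therefore, search the DIA directly in Byonic using MS1-derived precursors, and rank sites by repeatedly detected compositions. DIA-Umpire recovers roughly a quarter as much, and MSFragger's DDA mode barely anything. Validation is limited, so verify the leading sites' Y ions and monoisotopic assignments.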